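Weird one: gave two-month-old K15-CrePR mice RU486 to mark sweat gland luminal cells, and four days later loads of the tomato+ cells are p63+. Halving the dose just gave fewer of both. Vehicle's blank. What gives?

Most likely it's the age at induction. K15 appears to become less selective as the glands mature, so adult RU486 marks myoepithelial cells too, even with a short pulse. Four days is too short for much conversion, the blank vehicle argues against leak, and losing both populations together suggests that titration won't help.

In order of likelihood:

1. The K15 transgene is recombining in myoepithelial cells. Tomato will surround p63+ nuclei in SMA+, K8-negative cells. Give RU486 daily from postnatal day 5 to 9 (P5 to P9), piloting a pup dose, then let the mice age. This window may not be selective in every lab, so check at P22 that myoepithelial labeling is near zero. If it isn't, or you need adult induction, switch to K8-CreER or K18-CreER, checking specificity after a week.
2. You're including ducts, whose basal cells are p63+ but SMA-negative. Score only secretory coils.
3. Overlap or bleed-through is creating false double positives. Use single confocal planes, sequential acquisition and a no-primary control.

Staining your existing sections for p63, with SMA or K8 on neighboring slides, should separate these. If you keep the adult-induced mice, treat them as a mixed label and quantify both populations at baseline.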